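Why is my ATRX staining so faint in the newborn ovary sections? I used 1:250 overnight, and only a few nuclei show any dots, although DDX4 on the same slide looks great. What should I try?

My best bet is that fixation has masked the ATRX epitope. ATRX sits in compact heterochromatin, whereas DDX4 is abundant and cytoplasmic, so good DDX4 says little about nuclear access. I'd work through these in order:

1. Add or strengthen antigen retrieval. Try 10 mM citrate, pH 6, at 95°C for 20 minutes, alongside Tris-EDTA, pH 9, and cool for 30 minutes. For cryosections, use well dried, charged slides and start with 10 minutes so they stay attached.
2. Improve permeabilisation with 0.5% Triton X-100 for 15 to 20 minutes before blocking.
3. Titrate the antibody at 1:50, 1:100 and 1:250 once retrieval works, since more antibody won't rescue a hidden epitope.
4. Shorten fixation if you currently fix overnight. One to two hours in 4% PFA at 4°C is enough for newborn ovaries.

The quickest test is to compare no retrieval, citrate and Tris-EDTA on adjacent sections at 1:100, with a no-primary control. Use the somatic cells as your internal reference, as they should show ATRX on their DAPI-bright chromocentres. If they are faint too, the problem is technical. If they are crisp and only oocytes vary, you may be seeing real differences between meiotic stages.

If nothing helps, try a fresh aliquot or another antibody validated on mouse sections, or use oocyte surface spreads, which give much better access.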